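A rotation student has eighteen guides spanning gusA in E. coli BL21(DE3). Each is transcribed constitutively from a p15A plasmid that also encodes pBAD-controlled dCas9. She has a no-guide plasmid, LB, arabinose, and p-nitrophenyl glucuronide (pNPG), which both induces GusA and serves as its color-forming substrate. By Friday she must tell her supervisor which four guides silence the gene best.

**1. How much arabinose should she start with?**

She should add none. The standard 0.2% suppresses GusA even without a guide, probably through catabolite repression, leaving too little range for ranking even against a matched control. Promoter leak in this arrangement supplies enough dCas9 for good guides to cut activity around a hundredfold.

**2. How does she measure knockdown?**

She dilutes overnight cultures 1:50 into selective LB with 1 mM pNPG and no added sugar. After three hours at 37°C, she washes the cells, reads OD600, and permeabilizes them with SDS and chloroform. She combines 20 µL with 80 µL of buffered 1.25 mM pNPG and follows absorbance at 405 nm. Units equal 1000 × slope per minute / (0.02 × OD600). Control units divided by guide units give fold knockdown.

**3. What should she confirm before running all eighteen?**

The no-guide strain should be roughly a hundred times more active with pNPG than without, and a few likely winners should approach the lower value. Only uniformly weak guides justify titrating in arabinose, at low doses that leave the control undiminished.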